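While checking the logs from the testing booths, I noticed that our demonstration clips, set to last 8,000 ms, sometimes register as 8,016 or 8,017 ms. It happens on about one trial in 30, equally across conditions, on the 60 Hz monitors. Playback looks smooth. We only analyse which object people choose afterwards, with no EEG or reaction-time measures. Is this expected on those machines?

Yes, that's expected, and it's harmless for your study. A 60 Hz monitor refreshes every 16.67 ms, so an 8,000 ms clip lasts 480 frames. Occasionally the command to end it just misses a refresh and the image stays up for a 481st, giving 8,016.67 ms, which the log rounds or truncates to the values you're seeing.

The extra frame adds about 0.2% to the viewing time, on roughly 3% of trials, and it's spread equally across conditions. There's no realistic way for that to change which object someone chooses. Keep all of those trials and carry on testing with the same settings, with no correction needed in the analysis.

I'd only look again if you began seeing overruns of many frames, visible stuttering or delays concentrated in one condition. In that case, preloading the clips and closing background programs would be the first things to try. A quick look at the minimum and maximum durations for each booth after a software or graphics driver update is enough to catch it.

For the methods section, you could write: "Demonstration clips were presented for 8,000 ms on 60 Hz monitors. Logged durations exceeded this by one frame (about 17 ms) on approximately 3% of trials, equally across conditions."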